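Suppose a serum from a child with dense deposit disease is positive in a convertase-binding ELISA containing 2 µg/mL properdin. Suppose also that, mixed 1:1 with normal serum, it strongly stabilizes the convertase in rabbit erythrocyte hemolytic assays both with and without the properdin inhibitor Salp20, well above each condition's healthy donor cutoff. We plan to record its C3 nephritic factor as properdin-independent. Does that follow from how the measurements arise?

A hasty call from the ELISA alone would confuse binding with function, and could label a properdin-inhibited serum independent. To see why, write the background-corrected signal as S = S₀ × f, where S₀ is the signal without properdin and f is the fraction remaining after it is added. At 2 µg/mL, f stays well above zero for most inhibited sera, so S still exceeds the cutoff. Both subtypes can thus give a positive well.

Hemolysis instead reflects how much active convertase remains. Let A be late hemolysis with properdin active and B be late hemolysis with it blocked, each relative to matching pooled normal serum. A dependent serum raises only A above its cutoff. An inhibited serum raises only B, which is why whole-serum testing misses it. An independent serum raises both.

In our case, both quantities are available and both are high. High A excludes the inhibited subtype, and high B excludes the dependent one. The conclusion needs nothing from the ELISA, and no further titration is required. Record the serum as properdin-independent.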